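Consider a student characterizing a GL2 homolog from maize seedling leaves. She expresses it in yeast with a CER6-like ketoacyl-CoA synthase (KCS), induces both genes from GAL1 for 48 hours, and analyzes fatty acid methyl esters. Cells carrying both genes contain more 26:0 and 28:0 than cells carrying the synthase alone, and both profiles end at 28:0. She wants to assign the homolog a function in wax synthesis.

The longest fatty acid in a yeast culture reflects the expression regime as well as the proteins. A maize pair that merely increases existing products after galactose induction can make new 30:0 under constitutive expression. The student's 28-carbon ceiling is therefore provisional.

She should place both genes behind the GPD (TDH3) promoter on high-copy plasmids and grow the cells in selective glucose medium at 30°C for 72 hours. Promoter, sugar and time should change together, since it is unknown which matters. The host should be a wild-type diploid, because elongase-deletion haploids can conceal extension even with GPD.

Empty-vector and both single-gene controls run alongside, and standards establish that traces of 30:0 and longer products are detectable. Amount and length are scored separately. A longer product absent from every control supports extension and should be confirmed in a second diploid.

This starting point rests on a few maize proteins, and galactose induction can work for Arabidopsis pairs. Establishing the homolog's function in leaves still requires plant mutants or complementation.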